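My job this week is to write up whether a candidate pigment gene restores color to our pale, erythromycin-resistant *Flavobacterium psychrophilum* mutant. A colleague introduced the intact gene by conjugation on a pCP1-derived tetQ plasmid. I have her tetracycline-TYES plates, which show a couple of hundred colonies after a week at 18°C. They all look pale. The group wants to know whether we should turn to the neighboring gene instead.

Most people would first write "fails to complement," but I don't know that these cells contain the gene. Week-old tetracycline plates can carry hundreds of plasmid-free recipients, which would naturally stay pale.

I'll exchange the tetQ coding sequence for aac(6′)-aph(2″) and repeat on 10 µg/mL gentamicin, expecting colonies in three to four days. Evidence across strains is thin, so a matched mating with a plasmid-free donor must stay blank. Only after restreaking and extracting the plasmid will I judge color against an empty-vector strain. The neighboring gene can wait.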